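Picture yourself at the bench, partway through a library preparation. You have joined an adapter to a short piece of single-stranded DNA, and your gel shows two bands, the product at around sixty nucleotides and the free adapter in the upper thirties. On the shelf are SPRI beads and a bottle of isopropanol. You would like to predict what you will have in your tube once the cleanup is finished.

Most of us would add about forty percent isopropanol and expect a fair share of everything, but that overestimates the short strand severalfold. Length matters enormously here. At 7.5% PEG, getting half back takes about 39% isopropanol for a 58-mer and 48% for a 37-mer. So hold PEG steady and choose your alcohol deliberately. To lose the adapter, use 41%, where about nine-tenths of it stays in solution and most product binds. To keep both, use at least 51%. Then check each oligo with your own beads.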